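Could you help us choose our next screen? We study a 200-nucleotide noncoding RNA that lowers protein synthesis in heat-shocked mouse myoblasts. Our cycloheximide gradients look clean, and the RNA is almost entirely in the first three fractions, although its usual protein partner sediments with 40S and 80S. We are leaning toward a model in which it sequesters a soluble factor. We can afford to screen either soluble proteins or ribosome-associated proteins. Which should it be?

Hold off choosing, because an RNA separated from its partner may have left the ribosome during preparation. Gentle cross-linking can miss this too. Rerun after fixing cells with 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature. Quench, then lyse with sonication, which the fixed polysomes will tolerate. Keep the dose where the RNA's share at 40S and heavier plateaus, or the last that lyses efficiently, despite broader peaks. Around 2% is my provisional guess. If the RNA shifts and an unfixed pull-down agrees, screen the ribosome-associated proteins.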